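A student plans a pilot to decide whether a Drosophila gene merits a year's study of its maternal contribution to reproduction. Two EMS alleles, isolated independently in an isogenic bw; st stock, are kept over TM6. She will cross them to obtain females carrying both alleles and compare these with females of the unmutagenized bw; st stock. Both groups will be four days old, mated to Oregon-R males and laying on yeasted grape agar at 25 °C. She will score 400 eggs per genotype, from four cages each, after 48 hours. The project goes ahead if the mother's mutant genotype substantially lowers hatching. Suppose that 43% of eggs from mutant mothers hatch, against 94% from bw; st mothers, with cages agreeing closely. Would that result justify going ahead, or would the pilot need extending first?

We have a drop of 51 percentage points. With 400 eggs per genotype, the standard error of that difference is about three points. Eggs within a cage are not fully independent, but the cages agree, so more counting would not change the decision. Nor is slow development a likely explanation, since 48 hours is about twice the normal time to hatching.

Could other EMS mutations be responsible? Each chromosome probably carries some, but the alleles arose independently, so a recessive passenger would have to hit the same second gene on both. That is unlikely, and the parental stock controls for variants they shared at the outset. The tested females have also lost TM6, so the balancer cannot be killing their embryos.

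Could we be seeing the embryos' own genotype? Every embryo receives a wild-type copy from its Oregon-R father, so recessive lethality is excluded. Survival is 43/94, or about 46% of control, which might suggest that one mutant chromosome kills everyone inheriting it. But that would require almost complete dominant lethality from a chromosome routinely propagated in heterozygotes. A translocation could also halve hatching, but EMS mainly causes point mutations, and nothing else here suggests one. Background picked up from the balancer stocks would likewise need an unusually strong effect to cost half the brood.

Some unhatched eggs might be unfertilized. However, both groups have the same males, age and conditions, so a large, repeatable deficit in mating, sperm storage or fertilization would still point to the mother's genotype. Our question concerns her contribution to reproduction, and finding which step fails is the work of the project.

We can be fairly confident that this result reflects a substantial maternal requirement for the gene. It meets the criterion, and she should go ahead without extending the pilot.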